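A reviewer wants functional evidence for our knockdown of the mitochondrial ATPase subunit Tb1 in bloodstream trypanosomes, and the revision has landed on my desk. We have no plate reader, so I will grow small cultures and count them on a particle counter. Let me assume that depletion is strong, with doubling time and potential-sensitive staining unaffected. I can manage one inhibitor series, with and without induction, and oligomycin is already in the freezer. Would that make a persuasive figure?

Oligomycin would separate my curves by only about twofold, a gap that counting scatter could blur. With carboxyatractyloside, an inhibitor of the mitochondrial ADP/ATP carrier, these knockdowns have an IC50 at least ten times lower than uninduced cells. I will express each count relative to its own drug-free culture, fit both curves and report the uninduced IC50 divided by the induced one. These cells also lose roughly half their carrier, so I need a direct view of the ATPase. The figure will pair carboxyatractyloside curves with blue native blots of FoF1 complexes and a carrier blot.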